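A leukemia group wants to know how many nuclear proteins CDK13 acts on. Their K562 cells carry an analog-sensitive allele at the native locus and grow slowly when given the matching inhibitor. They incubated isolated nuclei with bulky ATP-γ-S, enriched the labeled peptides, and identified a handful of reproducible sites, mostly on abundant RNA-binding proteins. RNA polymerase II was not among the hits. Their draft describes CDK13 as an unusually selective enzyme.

Calling the enzyme selective would mistake a detection limit for biology. Consider how a site reaches the list.

While little substrate has been consumed, its label is approximately L = k × E × U × t. Here k is labeling efficiency, E is active kinase–cyclin complex, U is the amount of unphosphorylated site, and t is time. Detection requires L to exceed a threshold D, so only sites with k × U > D/(E × t) appear. When E is small, only abundant or efficiently labeled sites pass. Inhibitor sensitivity shows that cells need the kinase, but says nothing about this inequality.

Raising E lowers the bar for every site. The group should therefore express tagged analog-sensitive CDK13 in the knock-in and verify the increase by immunoblot. Since E counts only complexes, they must also show that cyclin K co-immunoprecipitates. They should then relabel in duplicate with wild-type and ordinary-ATP controls.

A small U could also explain the short list, and the remedy has not been widely tested. They should check for a stronger specific thiophosphate blot and for polymerase II's noncanonical repeats. A lower bar also admits nonphysiological targets, so new sites need comparison with inhibitor phosphoproteomics at native expression.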